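Can more data repair a selective sample? Filtering cloudy juice before an antioxidant assay lowers the result, probably because reactive compounds leave with the particles. Replicates may agree beautifully, since every one of them has suffered the same loss.

In genome comparisons, more data can make matters worse. Requiring each DNA position to be readable in every individual preferentially removes variable positions, and each added genome is another chance for removal. Both errors persist because exclusion is linked to the quantity sought.

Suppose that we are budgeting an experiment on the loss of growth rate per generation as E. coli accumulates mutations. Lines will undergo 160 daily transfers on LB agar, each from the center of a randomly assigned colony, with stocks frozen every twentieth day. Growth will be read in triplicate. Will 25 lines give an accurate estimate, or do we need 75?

Every line would lose its colony margins, just as every juice replicate loses its solids. That omission matters: lines propagated from centers become slower and more stress-tolerant than those from edges, probably because starvation favors survival over speed. Seventy-five lines would only narrow the interval around an exaggerated decline.

Since sampling position selects, fix the transfer before the sample size. Harvest each chosen colony entire, at a constant age, vortex it to a smooth suspension in 1 mL of phosphate-buffered saline, and streak from that. Periodically plate dilutions to count viable cells per colony, N, taking log₂N as the generations per transfer. Then choose the number of lines from the variation expected under this procedure.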